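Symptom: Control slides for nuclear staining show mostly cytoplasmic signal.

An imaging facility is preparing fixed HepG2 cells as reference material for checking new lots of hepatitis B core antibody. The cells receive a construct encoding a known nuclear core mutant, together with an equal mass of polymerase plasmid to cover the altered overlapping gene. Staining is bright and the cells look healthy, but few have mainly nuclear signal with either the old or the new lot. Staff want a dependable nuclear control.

Remedy: Reduce the polymerase plasmid first, because added polymerase tends to retain core in the cytoplasm. Use less than one-fifth of the core plasmid's mass, such as 100 ng with 700 ng. This guide comes from limited Huh7 experience, so check it in HepG2 by holding core constant and trying 0, 25, 50 and 100 ng, balanced with empty vector. Favor lower doses if nuclear staining declines as polymerase rises. Include wild type at matching dose, time and antibody, since it too can be nuclear, and confirm similar expression by blotting.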